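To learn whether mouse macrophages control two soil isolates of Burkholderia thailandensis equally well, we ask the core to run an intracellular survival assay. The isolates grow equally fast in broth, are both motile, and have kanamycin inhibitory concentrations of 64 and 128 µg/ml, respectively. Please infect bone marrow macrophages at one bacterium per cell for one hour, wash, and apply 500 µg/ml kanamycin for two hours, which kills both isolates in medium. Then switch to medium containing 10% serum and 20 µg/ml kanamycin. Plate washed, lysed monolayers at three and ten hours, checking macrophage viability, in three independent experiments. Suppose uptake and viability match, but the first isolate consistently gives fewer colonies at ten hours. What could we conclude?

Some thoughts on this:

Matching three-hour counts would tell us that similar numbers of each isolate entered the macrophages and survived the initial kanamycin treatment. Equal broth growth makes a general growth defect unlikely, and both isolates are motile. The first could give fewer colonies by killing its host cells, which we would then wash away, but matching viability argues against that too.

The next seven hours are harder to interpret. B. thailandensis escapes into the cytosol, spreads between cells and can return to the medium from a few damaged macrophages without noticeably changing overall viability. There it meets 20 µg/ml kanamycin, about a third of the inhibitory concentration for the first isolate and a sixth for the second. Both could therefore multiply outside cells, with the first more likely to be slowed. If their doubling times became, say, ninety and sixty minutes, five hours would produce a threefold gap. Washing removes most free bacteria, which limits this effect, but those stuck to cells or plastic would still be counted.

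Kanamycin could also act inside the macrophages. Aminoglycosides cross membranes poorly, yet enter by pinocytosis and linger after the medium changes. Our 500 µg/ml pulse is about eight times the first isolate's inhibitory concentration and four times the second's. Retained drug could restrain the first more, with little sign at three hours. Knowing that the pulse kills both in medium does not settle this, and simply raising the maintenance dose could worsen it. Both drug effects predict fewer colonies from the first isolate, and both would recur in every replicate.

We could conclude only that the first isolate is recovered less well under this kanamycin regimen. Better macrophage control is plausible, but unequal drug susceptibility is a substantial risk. Do we need antibiotic in the medium after the kill at all? Leaving it there gives the macrophages seven more hours to take it up, while offering doubtful protection against growth outside. Whether so little drug matters within cells cannot be calculated from our figures. Limited experimental evidence suggests that it can, with even sub-inhibitory kanamycin reducing intracellular recovery enough to separate strains that otherwise fare alike. Its importance for our isolates still needs measuring, and switching drugs would leave us with another untested exposure.

We should ask for the assay with the short kill retained, followed by three warm washes and antibiotic-free incubation. Supernatants should be plated after washing, at intervals and before lysis, to verify that extracellular bacteria remain a small fraction of the total. If the gap disappears, maintenance kanamycin was the likely cause. If it remains, unequal macrophage control becomes considerably more credible, although drug retained from the pulse would not be wholly excluded.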